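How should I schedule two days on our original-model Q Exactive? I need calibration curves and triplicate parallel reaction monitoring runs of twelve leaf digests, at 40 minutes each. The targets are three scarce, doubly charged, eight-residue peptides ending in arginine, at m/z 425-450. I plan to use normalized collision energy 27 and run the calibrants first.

Your whole timetable rests on one inherited intensity setting, with nothing weaker for comparison. Useful output often turns downward as a process is pressed harder, and replicates won't reveal that. In oilseed membranes, for instance, a large excess of a lipid substrate reportedly shifts the main outcome from conversion to breakdown, for unknown reasons.

Your possible excess is collision energy, which probably destroys the fragments of easily cleaved peptides. Scarce targets could fall below quantification, and changing the energy afterwards would mean repeating the calibration.

On a Q Exactive Plus, short, doubly charged, arginine-terminated peptides like yours usually respond best at a direct energy of 10-12, whereas your setting converts to about 21. I only suspect the same of your model, so reserve the first morning to find out. Inject standards at the lowest permitted energy, then raise it by 2 until signal clearly declines, which it may do immediately. Pick an interference-free fragment in leaf digest, and compare its best setting with normalized 27 in triplicate. Fix the energies, and only then start the calibrants.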